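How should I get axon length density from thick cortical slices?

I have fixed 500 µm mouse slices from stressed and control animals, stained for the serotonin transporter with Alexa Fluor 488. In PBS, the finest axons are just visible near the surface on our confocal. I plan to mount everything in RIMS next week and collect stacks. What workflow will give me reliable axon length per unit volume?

Mount in a low-iohexol medium such as OPTIClear before you collect anything for tracing. RIMS contains roughly 80-88% iohexol (Histodenz), which dims xanthene dyes such as Alexa Fluor 488 more as its concentration rises. Your finest axons could drop below detection, and no tracer can recover that length.

OPTIClear makes up the refractive index with other solutes. It contains 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, adjusted to pH 7-8 with HCl. Rock washed slices in at least three volumes for six hours at 37 °C, mount in that solution and image promptly.

Some dimming remains, and the evidence comes mainly from dye tests and human brain, so check spare slices first. Image the same superficial axons in PBS and then in medium at fixed settings, and divide the background-subtracted intensity in medium by that in PBS. Confirm that deep axons are visible too.

Then give both groups identical immersion times, segment with one rule, skeletonize, and divide total length by sampled volume. Treat each animal as one replicate.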